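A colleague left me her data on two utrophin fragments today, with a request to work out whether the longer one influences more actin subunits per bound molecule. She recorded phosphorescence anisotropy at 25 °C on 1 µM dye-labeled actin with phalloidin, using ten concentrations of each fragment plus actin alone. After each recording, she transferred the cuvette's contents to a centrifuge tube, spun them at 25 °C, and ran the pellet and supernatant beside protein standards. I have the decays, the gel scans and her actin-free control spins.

The essential step is to pair each decay with the occupancy that actually produced it, so I start by tracing where the binding numbers come from. Trouble arises when Kd and Bmax are fitted at one actin concentration and used at another. That prediction can fail for one construct and hold for its relative, even with depletion accounted for. The evidence is limited, but in that position I would pellet each fragment under cuvette conditions to find out.

Her gels, however, show the very samples she recorded, spun at the recording temperature, for both fragments at every dose. Nothing is being extrapolated. I need no further binding experiments and can do the ordinary analysis.

First I will convert band intensities to moles using her standards, subtract the fragment that sediments without actin, and divide by pelleted actin. That gives v, the molecules bound per protomer.

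Next I will extract the initial anisotropy r0 and final anisotropy r∞ from each decay. The amplitude of motion follows as θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Then I will plot each angle against its own sample's v and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Actin alone supplies θ0, θsat is the limiting angle, and n is a rough count of the subunits each molecule influences. I will fit a straight line too, and call the effect cooperative only if the curve is clearly better.

My summary will give each fragment's maximal restriction, θ0 − θsat, and its n, with uncertainties. The initial effect per molecule is those two multiplied together, but her question concerns n.

Finally, bundling could also restrict motion, so I will check turbidity and FRET between separately labeled filaments against a 20 mM MgCl2 positive control. A negative FRET result alone will not exclude loose bundles.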